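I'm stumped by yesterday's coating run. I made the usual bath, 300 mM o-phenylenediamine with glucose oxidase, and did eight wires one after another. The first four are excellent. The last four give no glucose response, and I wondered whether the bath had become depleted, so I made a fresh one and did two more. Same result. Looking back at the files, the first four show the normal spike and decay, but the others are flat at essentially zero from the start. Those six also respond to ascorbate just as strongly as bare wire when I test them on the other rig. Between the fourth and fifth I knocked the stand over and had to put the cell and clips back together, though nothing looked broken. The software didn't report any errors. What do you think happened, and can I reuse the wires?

You almost certainly lost an electrical connection when the stand fell, so the last six wires were never coated. A working cell gives an initial spike even with a tired bath, and their bare-wire ascorbate response confirms that there is no barrier film. Many potentiostats record an open circuit without reporting an error.

I'd check these in order:

1. The working lead may be loose, clipped onto insulation or broken inside its sleeve. Check continuity from plug to clip while flexing it, and reclip or replace it.
2. The counter or reference may be disconnected, above the liquid or swapped with another lead. Trace each cable and check immersion.
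3. The reference may have a bubble at its junction or a cracked frit, although this more often causes noise or overload. Tap out the bubble or borrow the other rig's reference.

The quickest test is a 1 MΩ resistor, with the working lead on one end and the counter and reference leads together on the other. Applying 0.7 V should give 0.7 µA. If it does, the fault is in the cell or the contact to the wire. If it doesn't, swap the cable, then check the cell-on setting and current range. You can coat on the other rig if the instrument itself turns out to be faulty.

Yes, the wires should be reusable, and their ascorbate response shows that they still conduct. They will have picked up some protein and monomer, so rinse them well and repeat your normal pretreatment, or cut a fresh tip if they are discs. Coat one first, and confirm its glucose response and ascorbate rejection before doing the other five.

Make a new bath, since yesterday's monomer will have oxidized, but check the circuit with a spare wire in plain buffer before adding any enzyme. During future runs, watch the first few seconds and stop if there is no spike.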